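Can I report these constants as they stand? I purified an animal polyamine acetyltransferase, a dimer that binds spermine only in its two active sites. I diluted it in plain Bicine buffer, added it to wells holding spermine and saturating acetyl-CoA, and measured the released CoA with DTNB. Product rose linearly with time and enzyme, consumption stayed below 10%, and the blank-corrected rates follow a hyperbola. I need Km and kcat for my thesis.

Some polyamine acetyltransferases, namely SpeG enzymes, also bind their substrate at an allosteric site between subunits, which may prime them for catalysis. Diluting those in plain buffer can greatly understate their efficiency, so they are kept with polyamine and started with acetyl-CoA.

Your enzyme binds spermine only at its active sites, so that concern does not apply, and adding it last was fine. Fit v = Vmax·S/(Km + S), where S is spermine concentration, divide Vmax by the active-site concentration to obtain kcat, and report both constants with your assay conditions.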